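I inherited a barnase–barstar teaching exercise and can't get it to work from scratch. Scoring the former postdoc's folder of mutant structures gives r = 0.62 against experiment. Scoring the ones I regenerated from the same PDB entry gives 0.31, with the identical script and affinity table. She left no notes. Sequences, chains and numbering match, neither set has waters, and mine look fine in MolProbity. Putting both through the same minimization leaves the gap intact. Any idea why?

My best bet is that you and she built the mutants differently, perhaps with different programs. The correlation tests the builder and score together, even from the same PDB entry. She may have used Rosetta or changed only the mutated side chain in a prepared crystal structure, while your method rebuilds more of the complex or chooses worse rotamers. Minimization rarely changes a rotamer or moves the backbone far, and MolProbity accepts plausible but wrong conformations, so neither check excludes this.

Check her file headers first, since programs often leave their names there, and the file ends for Rosetta energy tables. Then plot your scores against hers and superpose the five most discordant pairs on the crystal structure. These are the possibilities:

- If her neighboring residues stay put and yours move, your protocol is disturbing the interface. Repair the wild type once and mutate it with a fixed backbone, for example with FoldX RepairPDB and BuildModel. If only the mutated residue differs, sample its rotamers and keep the lowest-energy one.
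- If all her files share differences from the crystal, she used a prepared template. Look for flipped His, Asn or Gln residues, completed side chains and protonation, especially at barnase His102. If the entry is 1BRS, compare against all three copies of the complex, since chains can be renamed. You can approximate her template by reverting one of her mildest mutants, then rebuild the set from that.
- If her structures vary throughout, she may have used another builder or picked the best of several models. Try ten to twenty per mutant and wild type, selecting by energy or averaging. Do this with a second builder too, Rosetta if you haven't used it, since averaging cannot remove errors all your models share. Only rescoring will tell which suits this complex. If no builder or rule that is blind to the affinities recovers her result, her set may have been lucky or hand-tuned.

The same plot will show whether two or three mutants account for the whole gap, which can easily happen in a small set. Swap in her versions of those to confirm.

If an afternoon doesn't settle it, teach with both folders, labeling hers as of unknown provenance and scripting yours. The effect of structure preparation on an identical scoring function makes a good lesson.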